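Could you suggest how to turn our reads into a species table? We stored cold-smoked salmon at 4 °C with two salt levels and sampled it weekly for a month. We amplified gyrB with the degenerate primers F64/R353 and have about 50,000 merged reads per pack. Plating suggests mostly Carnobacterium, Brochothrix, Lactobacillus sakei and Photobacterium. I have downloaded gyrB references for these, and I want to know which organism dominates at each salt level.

Add parE references, because these primers also amplify that paralogue in Firmicutes. Assign reads against both genes together, then calculate each species' abundance as (its gyrB + parE reads) / (all gyrB + parE reads in the pack). Do not halve any counts.

Expect parE to supply roughly 70–95% of Carnobacterium reads and 80% of Brochothrix reads. Counting gyrB alone would cut both severalfold, while L. sakei would lose little and Photobacterium nothing, so you could name the wrong dominant organism. Treat the summed proportions as semiquantitative and confirm close rankings by qPCR.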